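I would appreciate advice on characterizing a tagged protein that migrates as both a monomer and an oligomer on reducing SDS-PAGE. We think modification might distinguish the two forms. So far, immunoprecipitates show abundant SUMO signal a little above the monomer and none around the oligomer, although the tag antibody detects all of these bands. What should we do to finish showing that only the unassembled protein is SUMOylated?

Your claim depends on examining subunits released from the oligomer. While they remain together, SUMO can be inaccessible on a blot even though the tag is visible. This has been described for very few proteins, so test yours directly.

First, isolate the oligomer, for example by gel filtration, keeping NEM present. Otherwise your abundant modified monomers will obscure the answer. Immunoprecipitate it and set aside one of several equal portions for ordinary preparation.

Next, drive the remainder to monomer by prolonged incubation in reducing 2× SDS loading buffer containing 4% SDS and 200 mM DTT. Reasonable first attempts are 5, 15, 30 and 60 minutes at 95°C, with longer, cooler incubations if damage occurs. Adopt the gentlest that converts almost everything, checking that lost oligomer reappears as monomer.

Finally, probe intact and converted material in adjacent lanes for tag and SUMO. A new shared band, around 15–20 kDa above monomer per SUMO and removable by SUMO protease, argues against your model. Its absence is meaningful only with successful conversion and a visible SUMO-positive control.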